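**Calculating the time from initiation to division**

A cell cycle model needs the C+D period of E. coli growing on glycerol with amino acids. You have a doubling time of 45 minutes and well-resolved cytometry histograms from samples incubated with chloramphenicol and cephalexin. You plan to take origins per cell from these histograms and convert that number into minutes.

These histograms arise as undivided cells finish replication, leaving one chromosome for every origin, including origins made after treatment. Chloramphenicol shuts down translation promptly, yet allows new rounds to start for longer than rifampicin does. Even perfectly resolved peaks can therefore overstate origins by around a quarter.

**Consequence.** With doubling time τ and mean origin number N, C+D = τ·log₂N. An excess of a quarter adds about a third of a generation, or nearly 15 minutes here.

**Fix.**

1. Regrow the cells to exponential phase and add rifampicin (300 µg/ml) plus cephalexin (36 µg/ml).
2. Wait about four hours, verifying that the peaks are distinct and stable.
3. Compute N = Σ n·f(n), where f(n) is the fraction with n chromosomes, and then calculate C+D.
4. Because findings differ among laboratories, measure your own bias by giving part of that culture chloramphenicol (200 µg/ml) plus cephalexin and comparing means.

**If you cannot repeat.** Give both N and C+D as upper bounds, assuming complete replication and blocked division. Do not subtract a fixed correction. Even rifampicin is not proven to stop initiation instantly.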